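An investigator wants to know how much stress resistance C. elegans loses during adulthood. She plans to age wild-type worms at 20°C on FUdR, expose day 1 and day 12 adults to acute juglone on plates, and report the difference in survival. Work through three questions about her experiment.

**1. What should she expect?**

The older worms survive better. Juglone resistance climbs from a low start to a peak near day 3, so her comparison hides the later fall.

**2. How should she redesign it?**

Because results differ between labs, she should test days 1, 3, 5, 8 and 12 together under her own conditions, on juglone, paraquat and heat.

**3. Which difference should she report?**

She should report the loss from each assay's most resistant age. With the expected juglone peak, that means day 3 versus day 12.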